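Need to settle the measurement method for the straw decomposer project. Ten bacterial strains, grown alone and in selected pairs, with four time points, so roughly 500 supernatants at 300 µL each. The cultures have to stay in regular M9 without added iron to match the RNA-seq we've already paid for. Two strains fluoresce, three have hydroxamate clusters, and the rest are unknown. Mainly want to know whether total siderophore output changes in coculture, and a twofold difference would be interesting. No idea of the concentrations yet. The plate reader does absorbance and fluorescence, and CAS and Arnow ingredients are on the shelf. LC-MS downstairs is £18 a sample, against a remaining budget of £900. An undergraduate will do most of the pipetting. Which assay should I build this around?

Use microplate CAS, which covers unknown siderophore types, but pilot it first because M9's roughly 70 mM phosphate interferes.

1. Dilute spare supernatants 5, 10 and 20-fold in water. Mix 100 µL with 100 µL CAS shuttle reagent and read at 630 nm after one hour, against desferrioxamine in equally diluted M9.

2. If dilutions agree and spikes recover within about 20%, run everything that way, recording culture OD too.

3. If dilution loses the signal, remove phosphate by capturing siderophores on XAD resin, washing with water and eluting with methanol. Dry, redissolve and check recovery, since very polar siderophores escape.

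Compare pairs with mixtures of their monoculture supernatants, and save LC-MS for about 40 samples confirming the main changes. Arnow and fluorescence are too selective for totals.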